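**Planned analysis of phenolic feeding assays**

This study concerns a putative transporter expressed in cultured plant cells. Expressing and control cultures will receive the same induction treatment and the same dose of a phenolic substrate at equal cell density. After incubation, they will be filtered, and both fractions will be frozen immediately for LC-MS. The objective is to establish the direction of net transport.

**Primary outcome.** We will analyse retention, R = C/(C + M), with C and M defined as the summed moles of substrate and conjugates per incubation in cells and medium, respectively.

**Rationale.** Rapid glycosylation can place most cellular substrate beyond the reach of an assay for the parent. Exporter expression may deplete this pool while elevating free substrate, thereby reversing the apparent direction. The frequency of this effect is unknown, so intracellular parent alone will be reported only descriptively.

**Quantification.** Fed and unfed controls will identify derivatives and endogenous background. Conjugates will be calibrated against a glycoside standard. Recovery, (C + M)/dose, will be compared between groups before interpretation, since differential loss could distort R.

**Decision rules.** A decrease in R with an increase in M will support export, and an increase in R with a decrease in M will support import. A shifted ratio of free to conjugated substrate at constant R will suggest altered metabolism or compartmentation.

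**Scope.** These assays cannot identify which chemical form crosses the membrane, and we will make no claim about it.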